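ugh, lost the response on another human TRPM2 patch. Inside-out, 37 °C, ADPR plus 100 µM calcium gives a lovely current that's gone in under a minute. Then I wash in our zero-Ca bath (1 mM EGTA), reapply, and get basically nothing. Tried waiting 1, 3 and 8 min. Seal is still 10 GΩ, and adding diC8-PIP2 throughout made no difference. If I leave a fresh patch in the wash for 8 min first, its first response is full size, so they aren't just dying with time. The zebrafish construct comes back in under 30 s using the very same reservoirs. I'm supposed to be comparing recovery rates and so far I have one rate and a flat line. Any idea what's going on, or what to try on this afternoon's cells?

Your wash probably leaves too much calcium. Inactivated human TRPM2 seems to bind it so tightly that the roughly 1 nM left in 1 mM EGTA keeps it trapped. Your controls fit that: the loss requires activation, PIP2 doesn't help, and zebrafish recovers in the same solutions.

This afternoon, wash with 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA (pH 7.1 with NaOH), for calculated low picomolar calcium. Omit magnesium, which competes for CDTA, and ADPR, which stabilizes the inactivated state. Keep 10 µM diC8-PIP2 and 200 µM AMP (to block TRPM4-like currents) in all bath solutions, and 1 mM EGTA in the pipette.

Probe from ten seconds to several minutes with a few 1 to 2 second pulses, since recovered channels inactivate quickly. Expect partial recovery. Fit normalized peaks against cumulative wash time, report the time constant and plateau, and run zebrafish under matching conditions. The mechanism isn't settled, and CDTA might also strip structural metals. Compare equal EGTA and CDTA washes on one patch: recovery only after CDTA supports trapping.

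If that fails, apply agonists for 2 to 5 seconds, wash for a minute, and repeat. Peaks stepping down with cumulative activation time give you an inactivation rate to compare. Room temperature or about 10 µM calcium may slow the loss enough to resolve it. Whole-cell is a long shot, since calcium is harder to lower there.

I wouldn't spend more patches on longer EGTA waits. Report no detectable recovery within 8 minutes in EGTA, alongside your fresh-patch control. If you could have detected 5% recovery, the time constant there exceeds about 150 minutes, assuming exponential, complete recovery. To test the selectivity filter's role later, use the non-inactivating T5L pore mutant.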